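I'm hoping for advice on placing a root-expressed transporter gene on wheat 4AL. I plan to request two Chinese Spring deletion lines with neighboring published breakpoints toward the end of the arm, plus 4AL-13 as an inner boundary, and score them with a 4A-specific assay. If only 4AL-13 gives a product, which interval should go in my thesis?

Products reflect what each stock actually contains, whatever its listed breakpoint. Line 4AL-13 keeps some near-tip sequence, and several distal 4AL breakpoints are published out of order, so that pattern would not justify an inner interval.

Request the full series instead. Score your gene and many other markers beside euploid, nulli-tetrasomic and arm-specific controls, then rank the lines by marker content. A proximal gene must appear in every line broken farther out. If yours doesn't under any workable order, suspect a retained fragment and report the interval that the other lines support.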